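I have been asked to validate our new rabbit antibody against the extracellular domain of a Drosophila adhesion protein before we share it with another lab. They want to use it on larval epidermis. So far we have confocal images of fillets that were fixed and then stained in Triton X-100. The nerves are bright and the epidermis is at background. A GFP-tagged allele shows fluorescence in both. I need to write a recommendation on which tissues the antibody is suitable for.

An antibody can detect its target in one fixed tissue and miss it in the next. Rat anti-Basigin does this: neurons and neuromuscular junctions stain after fixation, but the epidermal pattern appears when the antibody goes on live. So my bright nerves cannot validate the blank epidermis, and the tagged allele gives me reason to test staining order.

That precedent is qualitative, involves one antibody and has no established mechanism. I cannot assume it transfers. Our epitope is at least extracellular, so live labeling could work if it is accessible.

1. I will divide sibling larvae among four conditions, with primary before or after fixation, each followed through with either Tween-20 or Triton X-100. The Basigin antibody reportedly needs Tween, but Tween alone does not rescue its epidermal signal. Order and detergent need separate tests.
2. For the live conditions, I will cover fresh fillets with primary for 15 minutes at room temperature. I will begin at 1:100 in detergent-free saline, keeping membranes intact.
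3. After three PBS rinses lasting 3 minutes apiece, I will immediately fix for 18 minutes in 4% paraformaldehyde at room temperature, with gentle agitation.
4. I will wash, permeabilize and block in the assigned detergent, trying Tween at 0.3%. The fixed-first groups get their primary at this stage.
5. I will counterstain for Coracle to find epidermal borders and HRP to find neurons, then add secondaries, wash and mount.
6. I will image everything, including no-primary controls, at the same settings, and refine the dilution on the epidermis itself.
7. I will compare any recovered pattern with the tagged allele, since antibodies can cluster live proteins and tags can misplace them. Epidermal knockdown will test specificity.

If only live labeling works, I will recommend it for epidermis and note that it misses intracellular protein. If nothing works, I will call the antibody unvalidated there, without claiming that the protein is absent.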